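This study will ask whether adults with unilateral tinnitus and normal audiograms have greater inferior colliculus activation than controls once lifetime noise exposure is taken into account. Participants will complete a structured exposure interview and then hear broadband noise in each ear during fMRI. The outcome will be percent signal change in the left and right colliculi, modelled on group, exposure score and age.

The measured response of the left colliculus in unilateral tinnitus changes with the outline used to define it, regardless of the affected ear. A patient excess can also cease to be significant when individual outlines and per-condition voxels give way to a template and fixed voxels. One extraction is therefore insufficient, even after adjustment for exposure.

The outline, as the likelier main influence, will be examined first. A rater without access to group or exposure will delineate each colliculus, and a template will supply the alternative. In both, we will retain the highest 10% of voxels on the participant's F-test of all sounds versus silence and fit an identical model. We will then leave the outline unchanged and substitute per-condition selection.

Adjusted group differences will be compared by magnitude and confidence interval. The right colliculus and the exposure slope, whose sensitivity has not been established, will receive the same checks.

Imprecise results will be reported as provisional and clearly conflicting ones as method-dependent. We will assert greater activation in tinnitus only where it persists across both outlines and both selection rules.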